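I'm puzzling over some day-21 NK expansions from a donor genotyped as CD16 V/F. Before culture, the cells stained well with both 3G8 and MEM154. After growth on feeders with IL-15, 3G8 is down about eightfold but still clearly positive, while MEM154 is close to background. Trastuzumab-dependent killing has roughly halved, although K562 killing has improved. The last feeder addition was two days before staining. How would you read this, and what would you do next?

This looks like activation-induced loss of CD16, mostly through ADAM17 shedding after the recent feeder addition. MEM154 is the weaker stain and sees essentially only the V allotype, so an eightfold drop could take it to background while 3G8 remains positive. You don't need to invoke selective loss of V. Reduced trastuzumab-dependent killing fits, and improved K562 killing, which doesn't need CD16, shows that the cells are otherwise capable.

I'd do the following:

- Rest the cells without feeders in low IL-15, around 1 to 5 ng/mL, and restain at 24, 48 and 72 hours. Recovery of both stains and ADCC would support a transient loss.
- Treat a parallel well with an ADAM17 inhibitor or blocking antibody. Faster recovery points to shedding.
- Gate on live CD56-positive, CD3-negative cells, and include thawed pre-culture cells if available. Compare background-subtracted MEM154 to 3G8 ratios once expression returns.
- Repeat ADCC at several effector ratios, subtracting killing without antibody, because higher natural killing can shrink the apparent trastuzumab effect.

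If CD16 stays low after a week, suspect sustained downregulation or outgrowth of CD16-low cells, and try an earlier harvest or fewer restimulations. Only if 3G8 recovers fully without MEM154 would I recheck the culture's genotype and identity.

For future assays, harvest five to seven days after the last feeders and keep that interval fixed.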